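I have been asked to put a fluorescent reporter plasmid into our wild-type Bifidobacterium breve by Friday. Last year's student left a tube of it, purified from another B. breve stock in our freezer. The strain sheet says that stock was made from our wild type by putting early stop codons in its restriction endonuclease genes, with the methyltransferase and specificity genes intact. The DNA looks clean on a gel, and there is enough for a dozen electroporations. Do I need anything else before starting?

I would hesitate if this tube came from an independent strain. Even within a species, foreign methylation can leave restriction sites exposed and make a plasmid transform worse than unmethylated DNA. Without evidence of a match, I would then remake it in dam⁻ dcm⁻ E. coli.

But this donor derives from my recipient and keeps its methylation machinery, so the plasmid already carries the right protective marks. Remaking it would throw those away. I will electroporate 250 ng from the existing tube per 100 µL of cells, alongside a no-DNA control.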